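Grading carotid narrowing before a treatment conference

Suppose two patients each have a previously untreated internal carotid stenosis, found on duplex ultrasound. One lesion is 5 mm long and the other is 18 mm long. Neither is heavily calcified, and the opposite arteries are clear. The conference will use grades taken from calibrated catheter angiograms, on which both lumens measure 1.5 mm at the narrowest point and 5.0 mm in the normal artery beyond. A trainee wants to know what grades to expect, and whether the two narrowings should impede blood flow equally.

A hasty report might mark the 18 mm lesion down on the grounds that long stenoses can look tighter than they are. That would understate the disease.

The concern belongs to grades inferred from Doppler velocity. In de novo carotid stenoses of at least 50%, longer lesions can show slightly higher velocities. Whether length itself is responsible is not established, and results differ between labs, so a lab must check its own cases before correcting velocity grades. Here, however, the grades come from the lumen as measured on the angiogram. Velocity never enters the calculation, and a directly measured lumen needs no length correction.

Proceed in the usual way.

1. Choose the projection that shows the narrowest lumen clearly, without overlapping vessels.

2. Measure the minimal diameter, d, which is 1.5 mm in both patients.

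3. Measure the reference diameter, D, in the normal distal internal carotid, where the walls are parallel. It is 5.0 mm in both.

4. Calculate percent diameter stenosis as 100 × (1 − d/D). For each patient, this gives 100 × (1 − 1.5/5.0) = 70%.

5. Record total lesion length separately, measuring it in diastole in the view where the lesion is longest. It describes the anatomy and leaves the percentage unchanged.

The usual reasoning also answers the question about impeding flow. At a given flow and lumen area, a longer narrowing loses more pressure. If those two quantities match, expect the larger pressure drop across the 18 mm lesion. Equal diameter grades therefore need not mean equal resistance, although the percentage alone does not tell you how much blood either artery carries.

Report both lesions as 70% diameter stenoses, list their lengths beside the grades, and send them to the conference without adjustment.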